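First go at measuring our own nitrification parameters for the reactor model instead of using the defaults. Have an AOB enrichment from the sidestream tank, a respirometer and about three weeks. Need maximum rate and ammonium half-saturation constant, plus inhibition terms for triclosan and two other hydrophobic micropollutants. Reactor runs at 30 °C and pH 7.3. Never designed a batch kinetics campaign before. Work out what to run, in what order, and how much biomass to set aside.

I'd measure ammonium kinetics first, then the inhibitors, and budget about 3 g VSS. That covers 100 runs of 100 mL at 0.2 g VSS/L, plus half again for repeats. Scale to your chamber, and draw biomass daily from a fed culture, since stored cells lose activity.

1. Spend days 1 to 3 on the method. Wash the biomass into buffered mineral medium at 30 °C and pH 7.3, and adjust it to consume 20 to 40 mg O2/L/h. Keep oxygen above 4 mg/L and subtract endogenous uptake. Check that a nitrite spike gives little response, and that ammonium uses about 3.4 g O2 per g N. If nitrite oxidisers are active, measure rates by ammonium loss.

2. On days 4 to 7, run 0.25, 0.5, 1, 2, 5, 10, 25 and 50 mg N/L in triplicate, going higher if there's no plateau. Fit Monod directly, using whole depletion curves for the low doses. Fitting single spikes throughout is a good alternative if biomass is short.

3. On days 8 to 10, find each inhibitor's range in tenfold steps, roughly 0.01 to 10 mg/L for triclosan, staying below solubility. Compare 30 minutes with a few hours of exposure to choose a contact time.

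4. On days 11 to 17, run five doses plus a control in duplicate, at both half-saturating and saturating ammonium, with fresh biomass each time. Weaker inhibition at high ammonium suggests a competitive term, while equal inhibition supports a noncompetitive one.

5. Keep the remainder for repeats and for predicting an independent batch run.

Use glass, and add inhibitors as evaporated films that you redissolve before adding biomass, because solvents can inhibit AOB and feed heterotrophs. If you need DMSO, keep it minimal and equal across doses, and keep step 2 solvent-free, since even 0.1% can lower both maximum rate and half-saturation constant in pure AOB cultures. That may not hold for your enrichment, so run controls with and without it. Measure dissolved concentrations if possible, as sorption makes nominal doses misleading. Run a reference rate each morning and evening to track drift.

Respirometry gives you a rate per VSS. If your model needs maximum growth rate, also follow exponential nitrite production in a dilute, aerated batch for four or five days, and add decay to the fitted slope.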